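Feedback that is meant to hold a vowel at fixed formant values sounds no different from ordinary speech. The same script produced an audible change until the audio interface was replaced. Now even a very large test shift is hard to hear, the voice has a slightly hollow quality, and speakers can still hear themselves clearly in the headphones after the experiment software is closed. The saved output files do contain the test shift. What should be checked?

Direct monitoring on the new interface is almost certainly sending the microphone straight to the headphones. That route works without the experiment software, and mixing it with the slightly delayed processed voice causes comb filtering, which sounds hollow. The saved files show that the shift is being computed, but the unshifted voice is masking it.

Check these in order, with the experiment software closed for the first three.

1. Switch off Direct Monitor on the interface, or turn its mix knob fully towards playback or USB.

2. Open the manufacturer's mixer application and mute the microphone in the mix feeding the headphones, leaving computer playback and recording gain up. Many interfaces have this route enabled by default, with no physical switch.

3. If the voice persists, disable "Listen to this device" in Windows, close other audio programs, and check for sidetone or a microphone feed through an external mixer.

4. Restart the experiment and confirm that its output channels feed the headphones, and that the sample rate and buffer size match the script.

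For a quick test, scratch the microphone with the software closed. You should hear nothing through the headphones, and this avoids confusion with bone conduction. Then run the large shift, which should now be obvious. If you still can't isolate the route, send only the software playback to a line output and a separate headphone amplifier, or reinstall the old interface.

Before collecting data, record the microphone and an earcup on two channels of a separate recorder. Look for a single shifted copy, ideally delayed by under about 30 ms, and recalibrate the speech and masking levels. Test the fixed-formant condition by saying "bid", "bed" and "bad" with one target, since holding a vowel near its usual values can sound ordinary even when it works.

Save the mixer settings, add the scratch test to each session, and flag all data collected since the swap, because those speakers probably heard both signals.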